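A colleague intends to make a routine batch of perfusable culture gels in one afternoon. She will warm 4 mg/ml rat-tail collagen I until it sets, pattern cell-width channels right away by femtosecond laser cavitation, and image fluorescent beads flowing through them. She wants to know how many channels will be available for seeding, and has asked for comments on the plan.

Cast the gels a day ahead, keep them hydrated, and begin patterning only when they are 24 hours old. The single afternoon looks efficient, but channels of this size in newly set collagen of this formulation close as the laser's bubbles collapse. She would lose the very passages she hopes to count and seed. The same patterning in day-old gel leaves them open. She can keep her afternoon on the laser and her bead imaging as planned, and should move the casting to the preceding morning.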